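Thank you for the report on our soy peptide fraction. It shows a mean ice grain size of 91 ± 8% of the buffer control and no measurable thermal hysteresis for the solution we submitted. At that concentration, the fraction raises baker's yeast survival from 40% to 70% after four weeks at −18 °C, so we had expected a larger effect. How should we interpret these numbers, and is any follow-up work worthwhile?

These numbers show little or no ice recrystallization inhibition in the solution tested, but they don't contradict your survival result. A grain size of 91 ± 8% is not convincingly different from the control, and the absence of thermal hysteresis gives no sign of antifreeze protein activity.

Most likely the peptides protect the yeast in another way, such as stabilizing membranes, easing freeze concentration stress or improving stress tolerance after uptake. However, the assay contained no yeast, so it would also miss an effect on ice that appears only with cells or in your freezing medium.

A rise from 40% to 70% is worth following up, and I'd proceed in this order:

1. Check when the fraction acts. Compare having it present during freezing, preincubating for an hour and washing it out, and adding it only after thawing. Protection after washing suggests uptake or adaptation, while a benefit after thawing suggests improved recovery. Count colonies immediately before freezing too, so that growth on the peptides isn't mistaken for survival.
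2. Check whether the benefit is specific. In the same experiment, include ordinary peptone at equal mass concentration and glycine at equal osmolality, with pH matched. Similar survival would suggest a general nutrient or solute effect. Use three independent cultures, with separate aliquots for one day, one week and four weeks, to distinguish freezing injury from storage losses.
3. Measure ice in the real mixture. Compare medium, fraction, yeast, and yeast plus fraction at your working cell density, imaging at the start and end of annealing and ideally during a longer hold at −18 °C. Slower growth only in the combination would indicate an effect that depends on the cells.

If grain sizes remain similar, I'd stop the ice measurements and use survival to guide further fractionation, starting with desalting and a size separation. More thermal hysteresis testing is unlikely to help. For now, you can describe the fraction as cryoprotective for yeast, with the mechanism still undetermined.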